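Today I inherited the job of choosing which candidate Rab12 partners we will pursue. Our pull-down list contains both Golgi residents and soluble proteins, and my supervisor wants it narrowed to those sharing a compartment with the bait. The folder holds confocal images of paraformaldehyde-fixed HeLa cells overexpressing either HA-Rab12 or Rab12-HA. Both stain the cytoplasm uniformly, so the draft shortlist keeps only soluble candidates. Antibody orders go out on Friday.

Both constructs were fixed with the cytosol still inside. Their agreement therefore settles little, because excess soluble Rab12 can cover a Golgi pool with either tag. I could be discarding the right partners.

Before shortlisting, I will empty fresh cells and then fix them. I need chilled buffer containing 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. A day after transfection, live coverslips get two gentle washes, then 5 minutes on ice in buffer with 40 µg/mL digitonin. I follow with one wash, 5 minutes in fivefold buffer and a final normal wash. Then I fix and label HA and TGN46.

Since labs report inconsistent success, I will confirm that soluble GFP leaves, Golgi shape matches unextracted cells, and untransfected cells stay blank. Should HA wash away entirely, I will retry without the extra salt.

If Golgi staining emerges, the Golgi candidates go back on the list. The soluble ones stay too, because extraction cannot rule out other locations.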